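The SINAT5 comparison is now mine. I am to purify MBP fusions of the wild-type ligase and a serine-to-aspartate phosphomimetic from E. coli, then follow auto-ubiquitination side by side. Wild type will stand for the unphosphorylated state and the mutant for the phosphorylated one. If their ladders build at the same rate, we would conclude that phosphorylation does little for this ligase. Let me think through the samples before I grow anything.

The weak point is letting wild type stand for unphosphorylated protein. The related ligase SINA2 is already phosphorylated when purified from E. coli, probably by host kinases, and loses much of its activity when stripped. Were that true of SINAT5, I would be comparing real phosphate with an imitation, and matching ladders would mislead me.

I'll split each preparation into untreated, mock and lambda phosphatase portions, incubating the last two at 30 °C for two hours. After clearing the phosphatase, I'll try rephosphorylating some with our candidate kinase and ATP, keeping a tag-only control. Then I'll run matched amounts on phospho-Ser/Thr and MBP blots and in the ubiquitination assay, making sure the ladder isn't on the kinase.

A fall and return in both phospho-signal and ladder would mean that phosphate supports activity, whatever the mimic does. An alanine mutant would help test whether this particular serine is required. If phosphatase weakens either readout against the mock, I'll compare mutant and wild type with both dephosphorylated.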